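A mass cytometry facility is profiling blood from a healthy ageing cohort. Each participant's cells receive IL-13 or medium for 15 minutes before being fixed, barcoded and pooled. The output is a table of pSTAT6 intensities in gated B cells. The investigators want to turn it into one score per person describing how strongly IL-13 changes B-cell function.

Start with what produces the ion counts. Let F be a person's full-length IL-13Rα1 and T the short-tailed isoform, IL-13Rα1-LOR1a. Both support STAT6 phosphorylation, so both feed the early signal. Later gene expression depends mainly on F, because T induces many targets weakly and antagonizes F.

Since T/F differs among people, equal counts can precede unequal responses. Barcoding reduces technical noise but cannot remove this ambiguity. The score must therefore come from a later event, such as CD23 expression.

Next-day CD23 reflects its starting level, its decline in culture and its induction by cytokine. An untreated culture of the same age accounts for the first two, which gives:

Score = %CD23-positive with IL-13 − %CD23-positive without IL-13, both at 24 hours.

To obtain it, split negatively selected B cells between medium and 20 ng/mL IL-13, then gate live CD19-positive cells the next day. Retain pSTAT6 as a supporting column, where a high value beside a low score suggests a downstream defect. The human evidence is sparse, so repeat the extremes from another aliquot.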